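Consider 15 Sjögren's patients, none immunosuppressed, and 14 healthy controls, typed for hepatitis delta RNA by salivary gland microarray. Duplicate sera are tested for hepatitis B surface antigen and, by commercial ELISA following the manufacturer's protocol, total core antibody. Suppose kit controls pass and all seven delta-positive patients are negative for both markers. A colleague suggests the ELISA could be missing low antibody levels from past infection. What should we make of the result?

I'd start by comparing the antibody expected with what the assay can detect. Core antigen is strongly immunogenic, and its antibody usually persists for decades. Commercial assays detect roughly 1 IU/mL or less, while past infection commonly leaves levels tens to hundreds of times higher. These patients aren't immunosuppressed, and Sjögren's tends to raise immunoglobulins, so I see no reason for unusually weak responses.

An occasional remote infection does fall below the cutoff, but my colleague needs seven misses. Even at a pessimistic 10% each, that is roughly one chance in ten million if independent. A shared kit failure is unlikely with passing controls, and excess antibody wouldn't cause a false negative in the usual competitive format.

Could the delta signal be wrong instead? Microarrays can cross-hybridise, so I'd want RT-PCR and sequencing before claiming delta infection without its usual helper, although that has no bearing on the ELISA's reliability. Delta RNA can replicate without hepatitis B, which normally supplies its envelope, so the combination is possible.

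I'd accept the serology as it stands: these seven patients have no serological evidence of current or past hepatitis B, and ELISA insensitivity is a poor explanation. How they acquired the delta RNA remains open.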